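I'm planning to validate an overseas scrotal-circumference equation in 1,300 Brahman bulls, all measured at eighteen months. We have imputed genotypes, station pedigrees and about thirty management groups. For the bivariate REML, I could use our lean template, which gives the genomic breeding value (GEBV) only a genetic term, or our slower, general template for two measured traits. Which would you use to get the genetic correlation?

Best answer: The lean template decides beforehand that all the variation has a single source. A model built that way will attribute any second source to the first, usually without complaint. Protein chemists face this when they time refolding by the return of fluorescence. A slow part of the signal probably comes from immature molecules lighting up for the first time, and a folding-only model makes the slow folding step seem slower still.

Your second source would be imputation mistakes and misrecorded parents, which create GEBV variation that doesn't follow the pedigree. Labelled as genetic, independent noise should multiply your correlation by roughly the square root of the GEBV's heritability. Pedigree errors can also make the two residuals covary positively, and ignoring that should inflate it. These expectations come from theory, and you can't count on their cancelling, so you could misjudge the equation either way.

Use the general template. Although a GEBV is fully heritable on paper, estimates from data like yours can be as low as 0.4. Run each trait alone for starting values, keeping the GEBV's starting residual at 5% of its variance or above. Then estimate both residual variances and, as every bull has both records, their covariance. Switch to the lean template only if the GEBV residual settles at zero.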